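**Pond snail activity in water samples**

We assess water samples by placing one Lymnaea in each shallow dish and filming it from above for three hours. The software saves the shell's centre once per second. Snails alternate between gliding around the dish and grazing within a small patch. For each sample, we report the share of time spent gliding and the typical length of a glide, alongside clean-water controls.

1. Calculate speed, a reversal flag (v₁·v₂ < 0) and acceleration (|v₂−v₁|/Δt, with a plus sign at reversals). Omit turning angle, because slow movement makes it erratic. Acceleration's correlation with speed may help distinguish grazing.
2. Convert speed and acceleration to asinh(value/noise), measuring noise on a motionless snail. This keeps near-zero readings manageable.
3. Build a two-state hidden Markov model with a reversal probability per state and **Student's t emissions with five degrees of freedom**. Even after transformation, Gaussians can let one ripple or reflection end a glide.
4. Initialise by splitting a one-state fit by speed. Iterate forward-backward and weighted-moment updates with **one covariance and switching fixed at Δt/τ**, starting at τ = 86,400 s. A switch then needs several frames' support. Finish with one unconstrained pass.
5. Refit shuffled frames, expecting almost no switching, and check labels against video, because this approach comes from worms.
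6. Report results across τ values, which affect glide length. Use common states across samples, plus individual fits to detect slower gliding.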